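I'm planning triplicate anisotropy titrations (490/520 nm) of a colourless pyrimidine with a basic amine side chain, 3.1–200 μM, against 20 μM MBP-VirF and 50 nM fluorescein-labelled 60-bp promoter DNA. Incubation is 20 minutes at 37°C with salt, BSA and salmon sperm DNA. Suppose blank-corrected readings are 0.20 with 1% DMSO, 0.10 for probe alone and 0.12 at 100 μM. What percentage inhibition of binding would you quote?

Your controls span 0.10 anisotropy units, and the compound removes 0.08 of that. The question is whether anything besides displacement could account for the drop.

Optical interference is unlikely. A colourless pyrimidine should barely absorb at 490 or 520 nm, and blank correction handles modest background fluorescence. Quenching that shortened fluorescein's lifetime would tend to raise anisotropy, as would scatter from precipitate.

The protonated amine could associate with DNA, but the salmon sperm carrier should take up much of any nonspecific binding, and a small ligand adds little to a roughly 40 kDa duplex. To mimic this result, it would have to lower the signal by most of the probe's own anisotropy, which is implausible. A probe-plus-compound well would confirm that the baseline stays near 0.10. DMSO is accounted for provided it remains at 1% throughout, and a buffered solution should absorb 100 μM amine without a pH shift that affects fluorescein.

I would quote 100 × (0.20 − 0.12)/(0.20 − 0.10), or about 80% inhibition of binding at 100 μM under these conditions. This assumes similar brightness for free and bound probe, which your total intensities will show.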